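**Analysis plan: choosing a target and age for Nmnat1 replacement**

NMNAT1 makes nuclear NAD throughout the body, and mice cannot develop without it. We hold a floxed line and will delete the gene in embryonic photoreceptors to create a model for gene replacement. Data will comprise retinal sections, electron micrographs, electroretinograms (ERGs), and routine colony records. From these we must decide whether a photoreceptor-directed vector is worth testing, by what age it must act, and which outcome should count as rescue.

**1. Fix the driver.** All cohorts will carry the 219-kb BAC-Crx-Cre, with its identity confirmed by the provider. The 12-kb promoter Crx-Cre is unsuitable because it additionally recombines in retinal pigment epithelium (RPE) and brain. For an indispensable gene, it can add whorls, growth failure, and premature death to a phenotype that would otherwise center on absent outer segments. A photoreceptor vector cannot restore the gene in those other tissues, so we might discard a useful treatment. ERG loss would not reveal the mistake, as it can be profound with either driver.

**2. Verify its reach.** Breeding will proceed only once a tdTomato cross shows photoreceptor labeling without RPE labeling. Bipolar recombination will be documented, since the vector would miss those cells.

**3. Generate cohorts.** Cre-positive flox/+ animals will be paired with flox/flox animals. Assuming no linkage, we will budget four pups for each knockout and its Cre-negative flox/flox control.

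**4. Establish protein loss.** We will immunostain sections, because the inner retina can dominate a whole-retina immunoblot.

**5. Score development.** On postnatal day 9, we will grade lamination histologically and examine basal bodies, connecting cilia, and nascent discs ultrastructurally.

**6. Score function and survival.** ERGs will follow near day 15 and nuclear row counts near day 17. Four-week recordings would confound failed development with degeneration.

**7. Review surprises.** Whorls, low weight, or malocclusion will trigger a search for deletion outside the neural retina, even if heterozygotes are healthy. Normal knockouts will prompt a check for paralog compensation.

**8. Decide.** We will test the vector if it can be expressed before substantial photoreceptor loss. Only defects that survive step 7 will serve as rescue endpoints.

**Limits.** The driver recommendation derives from one gene pair, and NMNAT1 loss may behave differently. RPE deletion has not been isolated as the cause of whorls, and Cre timing or efficiency may contribute. Steps 2 and 7 are our own checks.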